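A measurement expressed against a reference inherits every change in that reference. Collagen stretch, for example, is quoted as the percentage increase in a repeating spacing measured with X-rays. The glycating agent methylglyoxal shrinks the initial spacing, so treated fibrils appear to stretch much further even when they end exactly where untreated ones do.

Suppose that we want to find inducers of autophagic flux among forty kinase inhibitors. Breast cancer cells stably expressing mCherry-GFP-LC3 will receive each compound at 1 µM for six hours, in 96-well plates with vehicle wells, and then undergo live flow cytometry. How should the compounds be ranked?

The customary score, green over red, again rests on a reference that treatment can shrink, which raises the result. GFP is the counterpart of the final spacing, and mCherry of the initial one. Because induction is read as a fall, however, the effect is hidden. Lysosomal digestion can remove nearly as much red in six hours as acid removes green. If a compound hypothetically left 75% of green and 80% of red, its ratio would fall only about 6%.

Experience differs between laboratories, so first check both channels during starvation. Then give every compound to a second line expressing mCherry-GFP without LC3. Normalise each channel to same-plate vehicle, divide the LC3 value by the second line's, and subtract from one. Rank by the GFP score, which reflects autolysosome formation. Report the mCherry score beside it as degradation, since loss of both supports complete flux.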